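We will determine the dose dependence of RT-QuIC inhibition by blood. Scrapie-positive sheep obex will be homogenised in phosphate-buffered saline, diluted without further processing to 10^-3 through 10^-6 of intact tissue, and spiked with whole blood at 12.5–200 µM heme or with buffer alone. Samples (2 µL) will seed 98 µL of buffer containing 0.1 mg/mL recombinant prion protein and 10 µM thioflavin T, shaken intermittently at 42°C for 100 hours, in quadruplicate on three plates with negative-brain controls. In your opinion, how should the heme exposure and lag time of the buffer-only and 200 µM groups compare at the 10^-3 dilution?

Heme enters from both the spike and the obex. Since the homogenate is not cleared or washed, its residual blood carries through, so the buffer-only group is not strictly heme-free. A few percent blood in tissue gives roughly 100–300 µM heme, which falls to 0.1–0.3 µM at 10^-3 and a few nanomolar in the well. Even tenfold more would be negligible beside the spike.

The 200 µM sample is diluted fiftyfold to 4 µM, comparable to the roughly 4–6 µM recombinant prion protein. Most of this heme remains in haemoglobin, accompanied by other blood components, so any effect belongs to whole blood rather than free heme alone. That load can plausibly interfere with seed or substrate and slow conversion. Haemoglobin also absorbs some thioflavin T excitation light, but at this concentration it should dim the signal modestly, shifting a steep curve's threshold crossing only slightly.

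The 200 µM group should therefore receive about 4 µM heme in the reaction, roughly a thousand times the buffer-only background, and show a longer lag. The buffer-only group is a valid baseline and should turn positive early. Abundant seed at 10^-3 makes delayed amplification likelier than complete failure, although the size of the delay must be measured.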